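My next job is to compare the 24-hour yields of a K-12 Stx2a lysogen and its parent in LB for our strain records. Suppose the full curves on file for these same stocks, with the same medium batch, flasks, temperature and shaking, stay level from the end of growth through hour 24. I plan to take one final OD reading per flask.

I would distrust an endpoint if it could conceal a decline. That happens with certain K-12 lysogens of the O104:H4 phage or its close relatives, which multiply normally in LB and then lose much of their turbidity in stationary phase.

Here, though, matching curves already show a plateau lasting through my reading time, so the last value represents the density reached. I will grow triplicates under our normal containment, dilute into the photometer's linear range, and report blank-corrected final OD, multiplied by the dilution factor, as yield.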